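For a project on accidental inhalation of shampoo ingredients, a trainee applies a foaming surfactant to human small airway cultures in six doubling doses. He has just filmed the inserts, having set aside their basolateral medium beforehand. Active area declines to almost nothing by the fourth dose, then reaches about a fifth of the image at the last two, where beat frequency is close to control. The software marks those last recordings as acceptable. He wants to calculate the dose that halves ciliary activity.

Question 1. Does the software's approval show that cilia are working at the top doses?

Answer. No. It uses active area to approve frequency, yet both describe the same variations in pixel brightness and can be wrong together. Largely dead tissue can give substantial values for each, perhaps through drifting debris or shed ciliated cells. Fitting such values would make the surfactant seem milder than it is. He must find out whether the tissue is alive without relying on the camera.

Question 2. How does he decide which inserts to use?

Answer. He measures lactate dehydrogenase (LDH) in the reserved medium, washes the filmed inserts, reads their transepithelial resistance, runs resazurin and fixes a representative set for histology. Percent viability is 100 × (sample − blank)/(vehicle − blank), with vehicle inserts from that donor and run. He starts with a 50% boundary, checks it against pilot histology and commits to it before fitting.

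An insert below the boundary counts as destroyed if high LDH, a failed barrier or missing cells corroborate it. LDH or resistance is never enough alone, and even cultures under 200 Ω·cm² can recover. Resazurin also needs context, since mild stress can increase it.

Above all, destroyed inserts leave both the area fit and the frequency fit. He shows them with different symbols and reports them as cytotoxic at their doses. Living inserts with tiny active areas stay, as evidence of impaired cilia. Their frequency is recorded as not quantifiable unless area clears the noise floor and he sees true beating.

Question 3. How should he report and check the answer?

Answer. If the remaining doses cannot support a curve, he states the highest no-effect dose and the lowest effect dose. Support for this exclusion rule is narrow and no boundary has been validated, so he repeats the analysis at 30% and 70% viability and with all inserts. He also graphs each readout against viability and watches the top-dose recordings. Finally, he compares his effect dose with those from LDH and resistance, because tissue can be harmed while frequency holds steady.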